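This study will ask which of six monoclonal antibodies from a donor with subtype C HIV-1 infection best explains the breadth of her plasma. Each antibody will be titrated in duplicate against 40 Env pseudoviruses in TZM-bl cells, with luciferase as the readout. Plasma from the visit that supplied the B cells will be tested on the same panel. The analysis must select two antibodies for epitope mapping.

A quick ranking by IC50 coverage could discard the best candidate. An antibody can act on largely the same viruses as the plasma while levelling off below 50% on most of them. It can show under half the plasma's breadth at IC50 and nearly all of it at a 20% cutoff.

1. We will run an irrelevant antibody and weakly neutralizing antibodies at the candidates' concentrations.

2. Before ranking, we will inspect replicate curves for every plasma-sensitive virus lacking an IC50. Curves that are still climbing will be extended to higher doses. Curves that are flat but above the irrelevant control will be extended to lower doses, since they may already have plateaued. Curves matching that control will remain resistant.

3. If inhibition rises with dose and settles between 20% and 50%, clearly above the control, we will score the entire panel at absolute IC20. This is the concentration that reduces infection by 20%, and it is never rescaled to the curve's own maximum. This step matters most, because it restores the viruses that IC50 omits. Antibodies whose curves approach complete inhibition will be judged at IC50.

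4. Because 20% is close to background, we will distrust calls wherever the irrelevant antibody also reaches it. We will also confirm that the weak controls do not become broad.

5. Plasma will count as positive at an ID50 beyond 1:100. We will tabulate shared and discordant calls and calculate Spearman's correlation between IC20 and reciprocal ID50. Tracking gives extensive overlap and a strong negative coefficient. That agreement is established for CAP248-2B in this assay, and each of our antibodies must demonstrate it separately.

6. We will report maximum inhibition, IC50 and IC80 beside each IC20.

An antibody that tracks plasma likely shares its dominant specificity, although antibodies to another site could favour the same strains. We will advance the two closest matches, however low their plateaus, and continue mapping the plasma for other specificities.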